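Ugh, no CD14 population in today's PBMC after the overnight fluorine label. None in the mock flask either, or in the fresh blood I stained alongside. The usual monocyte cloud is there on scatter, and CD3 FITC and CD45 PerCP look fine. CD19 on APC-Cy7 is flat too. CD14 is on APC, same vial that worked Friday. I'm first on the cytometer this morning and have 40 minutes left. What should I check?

My bet is the red laser. APC and APC-Cy7 both depend on it, while your two working colors use the blue laser. The fresh blood failed too and the monocytes are there on scatter, so the fluorine label isn't to blame.

Spend five minutes running QC or rainbow beads, or compensation beads with your CD14 APC, and look at the red detectors. If they're flat, check that the laser is switched on, enabled and warmed up, since some have a separate switch that gets turned off overnight. If it won't come on, call the core manager now, and restart only if startup is quick.

If the laser is on, the next suspect is laser delay, which can wipe out red signals while leaving blue intact. Air or low sheath pressure shifts the timing, so check the tank level and seal, bleed the filter, prime twice with your sample removed, and rerun QC to reset the delay. Plotting APC against time will show whether the signal comes and goes with unstable flow.

If the beads look normal under QC settings, compare your experiment's red voltages, configuration and compensation with Friday's, and view the data uncompensated. Check that nobody swapped the filters, too. Only if all that passes would I suspect that both antibodies missed the cocktail, and restain a little blood.

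If it isn't fixed in 15 minutes, move to another cytometer or acquire part of each sample here. CD45 against side scatter, excluding CD3 positive cells, gives a reasonable monocyte estimate for labeled versus mock. Keep the rest cold and dark for later today, or restain an aliquot with CD14 PE if you have it. For tomorrow, fix in 1 to 2% paraformaldehyde for 15 to 20 minutes, then wash into buffer, because APC-Cy7 degrades when left in fixative.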